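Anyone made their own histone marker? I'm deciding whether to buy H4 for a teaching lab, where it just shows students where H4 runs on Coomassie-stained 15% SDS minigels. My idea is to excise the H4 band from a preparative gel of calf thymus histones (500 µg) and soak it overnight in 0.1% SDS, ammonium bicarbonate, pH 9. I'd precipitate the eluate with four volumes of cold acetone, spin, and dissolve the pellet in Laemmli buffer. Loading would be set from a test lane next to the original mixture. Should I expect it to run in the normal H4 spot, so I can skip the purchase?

Position on an SDS gel depends mostly on chain length and detergent binding, so I'd look for a step that could cut H4, link it to something, or substantially change how it binds SDS. Losing its native fold doesn't matter, because Laemmli buffer unfolds it anyway.

The overnight soak at pH 9 could cause a little deamidation, and the gel could leave some oxidized methionine or acrylamide adducts. Those would matter for mass spectrometry or a charge-sensitive acid-urea gel, but they are too small to give a noticeable shift on a 15% SDS minigel. That pH is also too mild for appreciable backbone hydrolysis overnight, and proteolysis is unlikely in a gel-purified band sitting in SDS. Calf H4 has no cysteine, so disulfide dimers aren't a concern, and your buffer contains no urea to carbamylate it.

Picking up a neighboring histone is possible with a sloppy cut, but H4, at about 11 kDa, is the fastest of the core histones and normally separates well from the others at this gel percentage. Histones do run somewhat slowly for their mass, but your purified band will share that behavior with the H4 in the mixture, which is exactly what you want to show.

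Recovery is the less predictable part. Your 500 µg should contain very roughly 80 to 100 µg of H4, and both passive elution and precipitation will lose some. The bicarbonate supplies salt that helps acetone precipitate protein from SDS, while most of the detergent stays in the supernatant. At a microgram or two per Coomassie lane, even a quarter of the starting H4 would give you ten to twenty lanes. A poor yield would make the band fainter without moving it, and your planned test lane already sets the loading and shows the position beside the original mixture.

So yes, expect it to run in the normal H4 spot. Make it as you describe and skip the purchase.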